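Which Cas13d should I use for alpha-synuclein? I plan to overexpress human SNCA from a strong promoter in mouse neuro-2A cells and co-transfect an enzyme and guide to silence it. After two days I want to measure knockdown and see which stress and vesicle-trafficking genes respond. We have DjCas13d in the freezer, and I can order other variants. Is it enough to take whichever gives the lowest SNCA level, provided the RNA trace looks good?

In plasmid-transfected neuro-2A cells, aiming DjCas13d at an abundant transcript typically shifts hundreds of other genes by day two, and it can do so while the rRNA peaks look perfect. With the same spacer, hfCas13d shifts far fewer and silences about as well. Your selection rule could therefore hand you a list of "synuclein-responsive" genes that really reflects the enzyme.

Make hfCas13d your starting choice, even if it leaves slightly more SNCA behind. Not every lab gets the same ranking, so test it in your cells as follows.

1. Set up four conditions, pairing each enzyme with the SNCA spacer and, separately, with a non-targeting spacer. Use the same spacers for both enzymes, but give each its own direct repeat. Run at least three replicates with your planned transfection method.

2. Include the SNCA plasmid in every well, along with mCherry expressed as a separate gene. Don't fuse the two, because the guide must have no target on the reporter's transcript.

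3. At 48 hours, measure SNCA by qPCR and read the mCherry fluorescence. For each enzyme, the reporter drop is 1 − (signal with the SNCA guide ÷ signal with that enzyme's control guide).

4. Keep hfCas13d if it removes enough SNCA for your question and its reporter drop is no larger than that of DjCas13d.

5. If it fails either test, run RNA-seq on both enzymes, each against its own control. Move to DjCas13d only if that comparison favours it, since steady mCherry doesn't establish specificity.

6. Confirm your main stress and trafficking hits without Cas13, for example with siRNA. This matters most if mCherry falls, which sometimes happens even with hfCas13d when a transgene is very highly expressed.

I would order hfCas13d now and run the four-condition pilot before collecting your main samples.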